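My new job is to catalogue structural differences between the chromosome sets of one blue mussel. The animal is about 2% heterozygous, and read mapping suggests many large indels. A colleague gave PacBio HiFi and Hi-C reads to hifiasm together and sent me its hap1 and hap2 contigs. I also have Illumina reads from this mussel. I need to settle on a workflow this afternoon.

These contigs came from hifiasm with Hi-C, so the phasing happened inside the assembly graph. That decides how much preparation I need.

With such a structurally variable animal, I would be wary if someone had assembled noisy reads and then run FALCON-Phase. That program places haplotigs on primaries by alignment and, by default, cuts away ends that fail to align. Haplotype-specific genes can vanish, and the remedy is to make placement keep each haplotig whole. My contigs never passed through that placement and mincing. Each haplotype was written out from paths in the graph, so I have no trimming to undo and no script to edit.

I'll proceed normally. I'll run Merqury on each haplotype and on the pair, and look at BUSCO completeness and duplication. Then I'll align hap2 directly to hap1 and call structural variants. Before reporting any gene as absent from one side, I'll inspect read depth and reads spanning the breakpoints, since an ordinary contig break can also look like a deletion.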